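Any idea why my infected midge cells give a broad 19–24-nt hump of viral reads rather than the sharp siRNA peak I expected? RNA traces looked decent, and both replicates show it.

My best bet is a real 21-nt siRNA population partly buried under viral decay fragments. Good traces mainly reflect intact rRNA, so they don't exclude viral RNA turnover. Start by plotting lengths separately for each viral strand and for host miRNAs, then consider these causes in order.

1. Decay fragments are likely if the hump comes mostly from the more abundant strand while the other peaks at 21 nt. Analyse the strands separately, and harvest earlier next time, before any cell damage.

2. Trimming or library preparation is suspect if the miRNAs are also smeared. Check adapter removal, including any randomised bases. If rRNA fragments form the same hump, your size selection may be shaping it, so widen the cut to 18–35 nt.

3. Trimmed or tailed siRNAs are plausible if both strands are broad but miRNAs are sharp. Remap allowing for untemplated 3′ bases, and look for reads sharing a 5′ end.

Also test the 21-nt reads for opposite-strand pairs with two-nucleotide 3′ overhangs, which can reveal Dicer processing beneath the background.

If it remains ambiguous, compare total RNA with a TraPR preparation from fresh lysate, or periodate-treat existing RNA to enrich methylated, Ago2-loaded siRNAs. If no peak emerges, try a long dsRNA reporter knockdown in infected and uninfected cells to distinguish viral suppression from weak RNAi in the line.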